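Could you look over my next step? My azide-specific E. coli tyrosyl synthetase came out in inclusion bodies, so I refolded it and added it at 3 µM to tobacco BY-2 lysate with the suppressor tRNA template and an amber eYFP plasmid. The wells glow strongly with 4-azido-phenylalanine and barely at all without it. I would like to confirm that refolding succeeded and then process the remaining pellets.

Before processing more pellets, repeat the complete reaction beside one with refolding buffer replacing the enzyme. Keep the azide in both. BY-2 enzymes apparently load this analogue onto the suppressor themselves, so misfolded protein could pass your test. Evidence for that mechanism is thin, but this control measures the background directly.

Subtract a template-free blank and credit the refolding only if enzyme reproducibly raises fluorescence. If both reactions approach an amber-free eYFP reference, activity could be hidden. In that case, lower the azide or tRNA template and titrate enzyme from zero.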